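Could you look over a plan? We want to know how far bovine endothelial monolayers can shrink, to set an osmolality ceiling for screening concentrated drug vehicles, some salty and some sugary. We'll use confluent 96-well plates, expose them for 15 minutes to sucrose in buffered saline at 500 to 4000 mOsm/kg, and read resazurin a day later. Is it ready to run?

You are letting one substance represent a physical condition. Whatever else that substance does gets charged to the condition, because the two always rise together. Here, any injury peculiar to sucrose would be recorded as shrinkage damage, so your ceiling could be too low and you might discard usable vehicles.

Sucrose can harm adherent endothelium more than NaCl does at equal nominal osmolality. The reason is unsettled and labs' results are mixed, so check your own cells before screening. Add an NaCl series in the same buffer, matched in steps of 500 mOsm/kg. For 1500, add about 375 g sucrose or 38 g NaCl per kilogram of water in the buffer, and verify by osmometry. Run the two side by side, and put your shared ceiling below the point where the worse curve starts to fall.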